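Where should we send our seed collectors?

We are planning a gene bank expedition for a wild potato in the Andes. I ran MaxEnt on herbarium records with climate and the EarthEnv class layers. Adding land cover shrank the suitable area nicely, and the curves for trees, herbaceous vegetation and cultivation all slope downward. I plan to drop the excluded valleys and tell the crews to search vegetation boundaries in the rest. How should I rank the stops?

Keep those valleys until you know why they were excluded. EarthEnv scores partly record how well several maps agree. Where they conflict, no class scores highly, so your downward curves could be steering the crews toward poorly classified ground.

Build a raster holding each pixel's highest land class score. Include classes you didn't give MaxEnt, and exclude open water. View it beside suitability, then plot its distribution at herbarium localities against that at background points. That comparison defines "low", as there is no standard threshold.

If your top stops have low maxima, remove the instruction to search boundaries. Mosaics, vegetation outside the class definitions and misclassification all give this signal. Check collectors' field notes or independent high-resolution imagery, because a diversity index from EarthEnv also rises with disagreement.

Next, refit using climate alone, and using measured productivity or canopy structure instead of land cover, although these may add little. Compare area and overlap as well as AUC. Put sites supported across models first, and save some days for the disputed valleys. A smaller prediction is not necessarily more accurate.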